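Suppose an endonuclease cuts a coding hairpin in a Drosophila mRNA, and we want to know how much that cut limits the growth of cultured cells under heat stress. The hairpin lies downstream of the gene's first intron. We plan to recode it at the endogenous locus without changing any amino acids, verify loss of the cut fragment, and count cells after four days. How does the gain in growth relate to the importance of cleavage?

The upstream intron supplies a 5′ splice site, which could pair with a 3′ site introduced by recoding. Observed rescue therefore reflects lost cleavage together with anything else the edit does, and the fragment assay checks only the first part.

In budding yeast BDF2, a synonymous edit leaves no detectable cleavage product, creates a 3′ splice site that is used, and rescues cells lacking BDF1 in 0.6 M NaCl less than a four-codon deletion. Why less? Extra splicing-driven decay is likely, though the deletion might instead improve protein stability or activity. The effect is not established in flies, but the next step is the same under either explanation.

Two different edits that block cleavage should give equal rescue if neither does anything else. So build a small in-frame deletion too, and assay both at a temperature where rescue is clear but unsaturated, since a ceiling hides differences. A gap reveals an allele-specific effect without identifying the allele. Sequencing RT-PCR products running from upstream of the 5′ splice site to beyond the edit can reveal new junctions. Rely on the recoded line when the two agree.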